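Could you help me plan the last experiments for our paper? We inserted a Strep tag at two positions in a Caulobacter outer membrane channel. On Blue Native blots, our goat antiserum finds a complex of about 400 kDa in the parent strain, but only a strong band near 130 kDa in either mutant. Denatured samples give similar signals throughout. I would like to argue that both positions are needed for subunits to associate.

First find out whether the large complex is really gone. Antiserum can recognize small species strongly yet miss complexes whose epitopes are disrupted or covered. Blot each extract in duplicate with antiserum and anti-Strep, titrating both under native conditions and including untagged and functional tagged controls. Because anti-Strep can also fail, test bilayer conductance and complementation regardless. A specific 400 kDa band with either probe means that some complex forms. Argue for defective assembly or stability only if both reveal smaller forms alone and function shifts correspondingly.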